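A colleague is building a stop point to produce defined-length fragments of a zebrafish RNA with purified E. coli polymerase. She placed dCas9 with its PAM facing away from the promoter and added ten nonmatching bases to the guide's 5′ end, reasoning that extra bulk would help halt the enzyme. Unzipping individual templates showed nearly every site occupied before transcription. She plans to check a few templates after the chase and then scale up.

Replace the ten bases with a six- or seven-nucleotide inverted repeat that pairs with the displaced DNA strand. An extension helps by bridging the bubble, which polymerase must rezip to evict dCas9 from this side. Her unpaired bases should instead let more polymerase through, probably because a loose end helps the guide peel off its target. High starting occupancy says little about surviving that collision.

She should compare the bridging guide with an unextended one and her current design, since evidence on tails is limited and the penalty for hers is unknown. After a pilot, she should plan on roughly 100 collisions each to resolve twenty percentage points, using several chambers and the same chase time and GreB level. She must subtract apparent passage due to absent or spontaneously lost proteins, then divide by the fraction of templates with real collisions.

Before scaling up, she should confirm that bridging removes the distal force dip in most traces and reduces run-off RNA. A PAM-proximal target, if available, should block almost completely without any extension.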